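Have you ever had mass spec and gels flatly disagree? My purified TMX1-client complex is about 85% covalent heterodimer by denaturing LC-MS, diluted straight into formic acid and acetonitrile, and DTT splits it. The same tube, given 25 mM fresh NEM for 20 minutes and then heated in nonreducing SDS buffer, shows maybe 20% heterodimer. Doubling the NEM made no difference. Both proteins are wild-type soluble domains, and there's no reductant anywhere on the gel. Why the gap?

My best bet is that the LC-MS is closer to the truth and you are losing the heterodimer during gel preparation. Formic acid stops thiol-disulfide exchange almost instantly, whereas NEM has to reach each thiol. Wild-type TMX1 retains its resolving cysteine, which can attack the mixed disulfide and release the client without added reductant. If that cysteine, or one on the client, is buried in the complex, it can escape NEM and then attack as the proteins unfold, even with NEM still present. That would explain why doubling the NEM did nothing, so treat the 20% as a lower bound.

I would give the gel sample the same acid quench. Add ice-cold TCA to 10 to 20%, leave it on ice for 20 minutes, spin and wash with cold acetone. Dissolve the pellet directly in 2% SDS, 25 to 50 mM fresh NEM and 100 mM phosphate at pH 6.5 to 7. Check that residual acid hasn't lowered the pH, allow 30 minutes at room temperature and load without heating.

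Run that beside your current preparation, each heated and unheated, with a DTT control several lanes away to check the partners' molar ratio. Recovery just by omitting heat points to exchange during heating, while recovery only with TCA points to loss during native blocking or initial unfolding. LC-MS after your usual NEM step is also revealing, as it shows whether the dimer survives and how many cysteines are capped, at 125 Da each.

If the acid-quenched gel still shows 20%, trapping may still be incomplete, but check the MS quantification too. Monomers and dimers differ in ionisation and column recovery, and deconvolution settings can skew the ratio. Splitting by DTT confirms a disulfide, but doesn't validate the 85%. Check the UV peak areas and spike in known amounts of each monomer. Quantify the gel with Coomassie, since blotting adds its own bias.

To test the explanation, or if you mainly need a stable complex, mutate TMX1's resolving cysteine (the second in CPAC) to alanine and process both complexes together. Much more heterodimer at the same gel position implicates that cysteine. The mutation can also stabilise a transient bond, so it won't give the exact wild-type fraction.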